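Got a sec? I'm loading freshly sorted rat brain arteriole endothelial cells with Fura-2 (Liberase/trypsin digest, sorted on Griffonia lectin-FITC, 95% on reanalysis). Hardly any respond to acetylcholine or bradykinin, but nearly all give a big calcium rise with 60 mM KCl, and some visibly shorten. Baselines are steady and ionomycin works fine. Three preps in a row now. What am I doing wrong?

You've most likely sorted smooth muscle cells, and the lectin is the probable reason. Although Griffonia marks mouse brain endothelium, in rat brain arterioles digested with Liberase and trypsin it can label smooth muscle and leave endothelium unstained. A large KCl response with shortening means voltage-gated calcium channels and contractile machinery, which endothelium essentially lacks. Steady baselines and a good ionomycin response say your Fura-2 loading is fine.

The 95% only confirms that the events carry lectin, which isn't proof of identity. The binding pattern varies between labs, so co-stain an aliquot of your next digest with lectin-FITC and CD31-PE. Two separate single-positive populations mean the lectin is missing your endothelium. Scraps of matrix or endothelium stuck to a myocyte can also put it in your gate. Endothelial and muscle doublets can do the same, and the muscle cells may then be the ones that stay on the coverslip.

To confirm identity, stain a coverslip for smooth muscle actin, an endothelial marker such as ERG or von Willebrand factor, and nuclei, alongside cells taken straight from the sorter. Muscle in both means the sort is at fault, whereas muscle only on the coverslip means you're losing endothelium during attachment or washing. On the rig, 1 µM nifedipine should largely abolish the KCl response if these are myocytes.

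Next time, sort on CD31 (TLD-3A12 works for rat) instead of lectin, taking live singlets that are CD45 negative and adding a nuclear dye to a test aliquot to check the gate. Once you've done the co-stain, drop the trypsin, which can damage both CD31 and surface receptors, and use Liberase with DNase. Use a 100 µm nozzle at low pressure, and let the cells settle on Cell-Tak or fibronectin for 30 to 60 minutes. Load with about 2 µM Fura-2 AM for 30 minutes at room temperature.

Use 10 to 100 µM ATP as your positive control, since acetylcholine responses are easily lost on isolation. Muscle can respond to ATP too, so finish with KCl and exclude cells that respond strongly or shorten.

If sorted endothelium still responds poorly, skip the sorter and image endothelial tubes or sheets from gently digested, triturated arteries. They're easy to recognise by shape and usually keep their agonist responses much better.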